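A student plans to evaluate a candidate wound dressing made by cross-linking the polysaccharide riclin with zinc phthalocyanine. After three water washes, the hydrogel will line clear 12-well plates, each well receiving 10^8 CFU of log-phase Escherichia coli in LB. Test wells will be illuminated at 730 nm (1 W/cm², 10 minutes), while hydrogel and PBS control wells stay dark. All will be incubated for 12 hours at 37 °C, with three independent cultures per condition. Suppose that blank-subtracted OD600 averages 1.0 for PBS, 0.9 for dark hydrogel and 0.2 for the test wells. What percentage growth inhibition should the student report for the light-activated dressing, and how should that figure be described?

The endpoint calculation against PBS is (1.0 − 0.2)/1.0, or 80%. The dark hydrogel gives 10%, and illuminated against dark hydrogel gives about 78%.

One concern is that no wells receive light without hydrogel. The dose is large, 600 J/cm², but E. coli, water and LB absorb weakly at 730 nm, so light alone is unlikely to explain a fivefold difference 12 hours later. An illuminated PBS well would confirm this. The phthalocyanine absorbs much more strongly and could produce heat as well as reactive oxygen. Either would count as activity of the dressing, although this design cannot separate them.

Another concern is that the inoculum itself scatters light, even when dead. In an assumed 1 to 2 mL, 10^8 CFU gives a rough OD600 of 0.05 to 0.1. Subtracting that from both readings would raise inhibition of new growth to roughly 85 to 90%, leaving the interpretation intact. Leached dye could also add absorbance, but washing should limit this, and it would again make the figure conservative.

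The student should report 80% growth inhibition, defined as the reduction in 12-hour OD600 for hydrogel plus 730 nm illumination relative to dark PBS, alongside 10% for hydrogel in the dark. The figure describes the combined treatment's effect on turbidity. It should not be presented as 80% killing, which requires viable counts, or as proof of a photodynamic mechanism.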